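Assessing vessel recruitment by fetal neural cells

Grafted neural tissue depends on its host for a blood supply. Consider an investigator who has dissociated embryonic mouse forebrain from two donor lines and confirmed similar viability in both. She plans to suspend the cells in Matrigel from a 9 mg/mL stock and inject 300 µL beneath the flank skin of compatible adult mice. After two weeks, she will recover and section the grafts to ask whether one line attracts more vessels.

Prepare a conventional firm plug containing at least 50% Matrigel. Equal volumes of this stock and cell suspension give 4.5 mg/mL, which satisfies the general guideline of at least 3-4 mg/mL. Keep the mixture and syringe cold, inject slowly, and pause before withdrawing the needle to limit leakage. Use the same lot and cell number for both lines, and include cell-free plugs to measure background vessel growth.

The site determines this choice. When a very dense fetal suspension fills a cortical cavity of a few microliters, about 20% Matrigel can set adequately, and richer mixtures may produce irregular grafts that fail to meet the surrounding brain. Findings on that point differ between laboratories, so anyone filling such cavities should compare neighboring dilutions.

A flank injection, however, places a large volume in loose tissue. There is no small walled cavity to fill, and the matrix itself must hold the implant together until recovery. The ordinary guidance therefore applies. Confirm in a few animals that discrete plugs can be retrieved, and then proceed with the comparison.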